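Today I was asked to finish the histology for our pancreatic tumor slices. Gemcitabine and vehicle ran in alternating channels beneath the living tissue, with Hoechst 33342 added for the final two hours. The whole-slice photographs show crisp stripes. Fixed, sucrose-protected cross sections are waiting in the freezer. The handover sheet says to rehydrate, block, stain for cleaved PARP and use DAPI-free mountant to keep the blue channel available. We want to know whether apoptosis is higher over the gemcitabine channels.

What catches my eye is that the Hoechst went into live tissue, yet the sections will first be imaged after hours in buffer. Fixation does not reliably anchor this dye. On wetting it can label every nucleus, probably as residual dye enters the now permeable cells, and DAPI-free mountant does nothing to prevent that.

I am adding a microscope session ahead of rehydration. The slides will come to room temperature closed up with desiccant and finish drying away from light. I will tile each bare, dry section for Hoechst and its outline, and confirm that the delivery edge and stripes agree with the whole-slice photographs. Since the effect has only been described qualitatively, I will also wet a spare and reimage it.

Then the staining can proceed, even with DAPI. I will overlay the images using tears, ducts and margins, with the PARP channel hidden. Lane centers come from the dry image alone. Around each I will score positive area over tissue area at a fixed width and depth, comparing gemcitabine with vehicle.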